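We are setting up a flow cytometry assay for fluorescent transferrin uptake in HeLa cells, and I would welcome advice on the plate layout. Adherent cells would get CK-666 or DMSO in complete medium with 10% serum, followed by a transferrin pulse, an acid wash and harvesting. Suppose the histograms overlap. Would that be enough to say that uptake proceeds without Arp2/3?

Overlap could also mean that Arp2/3 was still working. With 2–10% serum present, CK-666 can leave mammalian cultures rich in branched actin, and your cytometer will not reveal that.

Build the plate around a stronger treatment. After attachment, give the wells about 18 hours in DMEM plus 0.1% fetal bovine serum. Follow with 4 hours in L-15 plus 0.1% serum, with 200 µM CK-666 in half the wells and matching DMSO in the rest. Maintain those conditions during the pulse. Normalize to the starved DMSO wells, because serum withdrawal itself somewhat enlarges flat clathrin lattices.

Reserve coverslips from both conditions for platinum replica electron microscopy, and count the share of lattices contacting branched filaments, disregarding unbranched ones. In HeLa cells, this schedule leaves most lattices on the substrate-facing membrane without branches. Your signal also includes uptake from the upper surface, where the degree of removal isn't established, so examine coats there too.

Sign off on a negative uptake result once the images show that the coats have mostly lost their branched actin.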